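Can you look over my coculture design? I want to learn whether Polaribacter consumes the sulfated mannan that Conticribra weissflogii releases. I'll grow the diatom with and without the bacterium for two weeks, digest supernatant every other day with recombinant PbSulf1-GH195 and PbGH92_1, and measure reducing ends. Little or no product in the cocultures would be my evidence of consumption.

Your evidence would be a missing signal in unpurified diatom medium, where these enzymes can be inactive even with mannan present. That failure is known only anecdotally and remains unexplained, but it could mimic consumption. Purify and concentrate both treatments by anion exchange, washing away the 0.5–1.2 M NaCl material and desalting the 1.35–2.5 M fraction. Confirm that added pure mannan raises the signal equally in each sample and in buffer, and that diluted standards show adequate sensitivity. Infer consumption only if both checks pass and the cocultures fall below measurable diatom-only controls. Otherwise, enrich again and repeat.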